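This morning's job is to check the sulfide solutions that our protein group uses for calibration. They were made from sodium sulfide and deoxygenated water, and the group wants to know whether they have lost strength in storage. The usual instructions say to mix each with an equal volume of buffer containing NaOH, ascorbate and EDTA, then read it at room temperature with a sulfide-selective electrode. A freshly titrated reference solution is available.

Seeing hydroxide and ascorbate together reminds me of a problem in protein work. When sulfide has to be released from albumin by NaOH at 80 °C, including ascorbate makes the yield fall steeply, and the remedy is to let the alkali act without any reductant.

My bottles contain only sodium sulfide in water. The sulfide is already dissolved, so there is no release from protein to suppress, and nothing gets heated. Here the buffer does its ordinary job. Hydroxide keeps sulfide from escaping as gas, ascorbate protects it from oxygen, and EDTA binds metals that would speed its oxidation.

I will use the buffer unchanged. Working in the hood, I will dilute the titrated reference to bracket the expected concentrations and mix standards and samples with fresh buffer in the same ratio. Once each potential settles, I will record it, plot the standards against the logarithm of concentration, and read the stored solutions from that line. Comparing those concentrations with the labels will tell the group which bottles to replace.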